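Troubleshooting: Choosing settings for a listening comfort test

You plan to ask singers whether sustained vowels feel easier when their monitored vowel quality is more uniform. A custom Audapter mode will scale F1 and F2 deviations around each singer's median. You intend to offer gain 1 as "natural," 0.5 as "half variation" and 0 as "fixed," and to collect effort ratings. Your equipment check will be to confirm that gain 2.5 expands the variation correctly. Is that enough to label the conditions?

Your check tests expansion, while both experimental conditions require contraction. With speech, this mode is accurate on average at gain 2.5, yet at gain 0 it leaves roughly half the deviation measured at mid-vowel. The remainder presumably reflects live tracking and filtering errors that are large next to natural deviations. Sung vowels may give a different fraction, so obtain your labels from your own recordings.

1. Record a baseline at the pitch you will use. Find each singer's median F1 and F2 for each vowel.

2. Pilot gain 0 first, with gain 1 as a control. Save the microphone and headphone signals together, because the microphone alone cannot show what was delivered.

3. Track both formants offline in both signals, over 40–60% of each vowel. If you also want to study how singers correct a vowel after onset, add the 5–30% window.

4. Convert every value to cents from its baseline median, c = 1200 × log2(F / median). Combine the two formants into one distance per trial, D = sqrt(c1² + c2²).

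5. For each singer and gain, calculate R = mean heard D / mean produced D. A value of 0.5 means that half the measured deviation remains. Examine individuals as well as the average, since an occasional voice gets no reduction.

6. Before the main sessions, adopt the rule that singers with R of 1 or more under attenuation are excluded.

7. Choose the setting from R. If gain 0 already leaves about half, try a gain near 0 for "half variation." Increase it if the average lies clearly below 0.5, and measure again at the final value.

8. Report R with every gain. Equal effort ratings would show only that this much reduction made no detectable difference, and R cannot tell you whether singers noticed the remaining variation.

If the pilot at zero comes out near a half, drop the "fixed" condition and compare natural feedback with a confirmed half-variation condition at a gain near 0.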